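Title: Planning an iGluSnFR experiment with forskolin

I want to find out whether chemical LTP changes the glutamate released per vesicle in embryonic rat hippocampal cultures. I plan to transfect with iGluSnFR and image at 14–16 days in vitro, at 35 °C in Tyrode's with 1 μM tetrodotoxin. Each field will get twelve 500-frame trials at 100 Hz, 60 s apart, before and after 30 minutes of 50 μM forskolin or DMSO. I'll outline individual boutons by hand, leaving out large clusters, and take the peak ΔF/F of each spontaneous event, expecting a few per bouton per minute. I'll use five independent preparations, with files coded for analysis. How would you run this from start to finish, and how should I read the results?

Picture one bouton through the session. With action potentials blocked, it releases a vesicle roughly every twenty seconds. Could two releases merge and pass for a larger quantum? At three events per minute, the chance of another within 50 ms is roughly 0.25%, and only 2.5% if forskolin raises the rate tenfold. With clusters excluded, overlap is too rare to shift the median appreciably.

The bouton also spends nearly an hour in warm saline, with two minutes of illumination. Evaporation could raise osmolarity and release rate, while bleaching could alter ΔF/F. Both should be modest in a covered or perfused chamber, and your time-matched DMSO group experiences them too.

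During treatment, forskolin raises cAMP directly, so presynaptic potentiation can develop without spikes and should be present when you image. However, tetrodotoxin suppresses the bursting behind NMDA receptor-dependent chemical LTP, so describe your result as cAMP-driven potentiation.

I would run it as planned. Equilibrate for ten minutes, record the baseline, treat with matched DMSO concentrations, and reimage the same boutons, using one field per coverslip and shuttering between trials. Keep outlines and detection thresholds fixed, subtract background, and take F from just before each event. Each bouton gives only one minute of data per period, so pool events within fields and compare the after/before ratio of median amplitude between treatments across your five preparations. Track frequency, resting fluorescence and noise alongside it.

I expect more frequent events with little amplitude change, which would mean more release without a detectable change in glutamate per vesicle. An amplitude increase beyond DMSO, at the same boutons with stable resting fluorescence and noise, would support more glutamate reaching the sensor per vesicle, although it would not distinguish filling from fusion pore changes. If frequency also stays flat, confirm that forskolin acted before interpreting the null.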